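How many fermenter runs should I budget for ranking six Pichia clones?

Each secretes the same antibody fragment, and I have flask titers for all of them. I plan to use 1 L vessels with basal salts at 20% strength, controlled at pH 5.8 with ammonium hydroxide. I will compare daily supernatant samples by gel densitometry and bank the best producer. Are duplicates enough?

People usually let the ammonia pump supply all the nitrogen, but it follows pH, and your dilution removes about four fifths of the starting ammonium. Proteolysis can then erase the fragment between daily samples, making a good clone look unproductive however often you replicate it.

Give every vessel 5 g/L ammonium chloride before pH adjustment and inoculation. Duplicates are then a reasonable first screen. This dose comes from practical experience without controlled testing, so check it in your first run with ammonium readings and reducing gels of samples taken a few hours apart.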